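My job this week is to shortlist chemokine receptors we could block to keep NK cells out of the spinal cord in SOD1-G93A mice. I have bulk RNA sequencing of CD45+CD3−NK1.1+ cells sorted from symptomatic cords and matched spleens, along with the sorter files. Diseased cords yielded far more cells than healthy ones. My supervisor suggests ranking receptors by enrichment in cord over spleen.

That ranking only works if both tubes held the same cell type. In sick SOD1-G93A cord, this sort can collect NK1.1-bearing microglia and CD45-high F4/80+ myeloid cells. Cx3cr1 could top my list simply because I compared microglia with splenic lymphocytes. Finding Klrb1c reads won't reassure me, since microglia upregulate that gene and probably make NK1.1 themselves. The bigger yield doesn't prove that any innate lymphocyte was recruited.

The literature is thin and divided, so our own samples must decide. Today I'll look at CD45 intensity in the sorted events and compare Ncr1 and Eomes with Csf1r, C1qa and Adgre1 in the libraries. Bright CD45 alone won't clear them.

Next I need fresh mutant and control cords. I'll set aside CD45-intermediate CX3CR1+ microglia and CD45-high myeloid cells marked by CX3CR1 or F4/80, recording NK1.1 on each. From what remains, I'll count and sort CD3−NK1.1+NKp46+CD49b+ cells, retaining CD11b+ ones and separating CD49a+ ones.

If those cells really accumulate, and NKp46 histology agrees, I'll rank their receptors. Otherwise there may be no influx to block. The shortlist waits until I know.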